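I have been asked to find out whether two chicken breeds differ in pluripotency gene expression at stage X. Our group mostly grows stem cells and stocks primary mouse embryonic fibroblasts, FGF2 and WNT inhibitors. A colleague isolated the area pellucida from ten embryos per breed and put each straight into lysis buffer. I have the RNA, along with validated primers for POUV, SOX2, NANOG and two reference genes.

My first question is whether anything between egg and tube could have made these cells differentiate. That would be a real concern if they had been grown in FGF2 with WNT inhibitors on our primary fibroblasts. Chicken blastoderm mostly differentiates under those conditions, and I would want inactivated STO feeders for such a derivation.

These samples were lysed at dissection, though. They never met a feeder or a culture medium, so our choice of fibroblasts cannot have affected them. An ordinary expression comparison will do.

I will check RNA quality, remove genomic DNA and reverse-transcribe equal amounts. Both breeds will go on every qPCR plate, together with controls lacking template or reverse transcriptase. For each embryo, I will subtract the mean reference Ct from the target Ct. I will then compare these ΔCt values between breeds, treating the embryo as the replicate and allowing for testing three genes. Provided amplification efficiencies are close to 100%, I can report fold changes as 2^(−ΔΔCt), with confidence intervals. I have no new cells to order.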